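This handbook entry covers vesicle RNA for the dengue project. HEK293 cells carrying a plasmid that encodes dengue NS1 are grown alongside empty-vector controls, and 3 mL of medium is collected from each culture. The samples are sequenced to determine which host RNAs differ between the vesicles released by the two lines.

1. Check what the cultures can release, because this decides the preparation. Flavivirus-infected cells shed virions that precipitate with vesicles. Such medium calls for RNase A followed by heating at 56°C and a clearing spin, so that the more fragile virions open and lose their RNA. Our cells express only NS1, with no viral genome or structural proteins, and cannot make virions.
2. Use the standard preparation without heating. There are no virus particles to eliminate, and the extra treatment could cost some vesicle cargo.
3. Centrifuge the medium at 3,000 × g for 15 minutes and transfer the supernatant. This keeps RNA in cells and debris out of the sample.
4. Add ExoQuick-TC and follow the supplier's incubation and spin, since precipitation suits these small volumes.
5. Drain the pellet and extract it promptly in denaturing lysis buffer to protect the RNA.
6. Process both lines side by side so that handling does not mimic an NS1 effect. Report the product as mixed extracellular vesicles, because precipitation does not yield pure exosomes.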